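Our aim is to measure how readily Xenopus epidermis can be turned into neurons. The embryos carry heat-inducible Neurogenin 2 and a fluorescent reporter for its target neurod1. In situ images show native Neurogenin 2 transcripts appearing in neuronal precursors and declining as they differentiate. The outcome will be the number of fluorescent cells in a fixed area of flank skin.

The primary comparison will be between one, two and four heat shocks, with identical starting and scoring stages. Using only the heaviest schedule could give a false negative, because repeating a normally brief factor can abolish even its target's reporter. Zebrafish Etv2 behaves this way: one shock produces ectopic kdrl:GFP, but four spaced 12 hours apart leave virtually none. That evidence is qualitative and may not transfer to frogs.

Beforehand, single shocks at different stages will locate the responsive period, and a time course will establish factor clearance and reporter onset.

Pulse number will be analyzed as a category, with clutch as a blocking factor and no assumption of a rising trend. Every arm will include equally heated siblings lacking the inducible construct. We will add sustained induction with and without withdrawal, since continuous ETV2 can convert human cultures.

Secondary outcomes will be native neuronal signal and embryo health. Fading will prompt cell tracking, apoptosis staining and later imaging. Claims of conversion will require an epidermal lineage label and mature neuronal markers.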